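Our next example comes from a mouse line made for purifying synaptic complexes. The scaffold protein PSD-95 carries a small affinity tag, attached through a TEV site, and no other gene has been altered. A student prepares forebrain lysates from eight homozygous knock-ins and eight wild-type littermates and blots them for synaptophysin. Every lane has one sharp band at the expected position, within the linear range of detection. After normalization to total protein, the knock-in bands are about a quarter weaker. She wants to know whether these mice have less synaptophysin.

Notice which protein she blotted. The tag is on PSD-95, while synaptophysin is the same molecule in both genotypes. Had she measured PSD-95 itself, even a small tag could have smeared its band and made a normal amount look low. She would then run both genotypes with and without TEV and judge from the cleaved lanes. Here her target has no tag to remove, so the ordinary comparison holds. She divides mean normalized knock-in signal by the wild-type mean, calculates a confidence interval across mice, and reports less synaptophysin if that interval lies below one.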